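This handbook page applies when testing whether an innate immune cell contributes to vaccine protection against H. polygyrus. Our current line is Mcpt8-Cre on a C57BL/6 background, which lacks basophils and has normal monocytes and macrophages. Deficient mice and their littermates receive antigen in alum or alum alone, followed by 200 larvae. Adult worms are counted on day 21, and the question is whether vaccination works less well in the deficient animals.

First consider whether every group is likely to reach the count. When monocytes or macrophages are impaired, as in unvaccinated CCR2 knockouts, mice can die with intestinal bleeding as larvae emerge on days 7–9. This line retains those cells, and such deaths have not been reported for basophil deficiency. Use the ordinary four-group design.

1. Randomise mice to vaccine or alum within each genotype, balancing age and sex and using several cages per group. This keeps those factors from being mistaken for a genotype effect.
2. Challenge all groups from one larval batch on the same day, mixing the suspension between doses. Larvae settle, and batches vary in infectivity.
3. Follow the approved welfare checks and humane endpoints, and record any removals. There is no reason here to spend extra animals on a mortality pilot or a precautionary early harvest.
4. Count luminal adults on day 21 using coded samples, so that expectations cannot influence the count.
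5. Inspect the intestinal wall for live worms, because an empty lumen does not prove that every parasite has gone.
6. Confirm that basophils are reduced in intestinal tissue. Unchanged protection means little if the targeted cells are still present.
7. Calculate protection separately for each genotype as 1 − (vaccinated mean / alum mean). Using each genotype's own controls allows for differences in baseline susceptibility.
8. Fit genotype, vaccination and their interaction with a model suited to counts, and report confidence intervals. The interaction directly asks whether the vaccine's effect differs between the lines.

Weaker protection in deficient mice supports a contribution from basophils. Near-zero burdens in both vaccinated groups, alongside well-infected controls, indicate that basophils are dispensable for clearance under these conditions.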